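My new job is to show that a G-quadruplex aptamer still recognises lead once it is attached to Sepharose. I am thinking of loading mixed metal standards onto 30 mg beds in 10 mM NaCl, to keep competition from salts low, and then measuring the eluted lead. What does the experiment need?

Above all, I must swap the NaCl for 5 mM MgCl₂ alone, pH 6.0, at 4 °C for conditioning, loading and five 1 mL washes. Dilute NaCl lets even control DNA hold lead. Magnesium may mask nonspecific sites.

For elution I'll move to room temperature, giving three 250 µL portions of 1 mM EDTA, pH 6.0, seven minutes apiece. Any copper will follow the lead.

I'll run poly-T alongside and call it recognition if aptamer recovery is around 70–80% while cadmium, cobalt and control lead stay below roughly 15%.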